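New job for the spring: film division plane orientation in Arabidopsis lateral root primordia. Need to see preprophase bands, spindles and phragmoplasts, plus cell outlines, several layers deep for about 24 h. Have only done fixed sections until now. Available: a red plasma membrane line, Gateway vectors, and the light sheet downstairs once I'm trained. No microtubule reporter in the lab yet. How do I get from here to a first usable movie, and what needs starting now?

Request an established green microtubule reporter this week and sow your membrane line for crossing, because the plants are the slow step. I would choose GFP-TUB6 or a similar fusion under UBQ10, provided the donor has clear images from primordia, since many tubulin lines are hazy in roots. Also ask for TUB4pro:GFP-TUB4 with the T166A substitution. The wild-type fusion stays cytosolic in roots, but changing Thr166 to alanine gives strong microtubule labelling there, possibly by preventing phosphorylation. Its effect on dynamics is uncertain, so check mitotic figures and division timing in primordia against another marker. Get GFP-MAP4-MBD too. It often gives better root contrast than ordinary tubulin fusions, although strong expression bundles microtubules. Check that your red marker is visible in primordia, and book the training now.

Allow about three months from sowing to F1 seed. You can image the F1 directly if both parents are homozygous, while selfing for a permanent stock. As a backup, use Gateway to make TUB4 T166A with an N-terminal mEGFP under its own promoter (about 1.5 kb upstream of the start codon) and dip the membrane line. Avoid 35S for this fusion, as it can reduce seedling growth and survival. Screen about 20 T1s for clear mitotic figures and normal, untwisted roots, allowing five to six months to reach usable T2s.

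Meanwhile, practise on the membrane line. Grow seedlings vertically on half-strength MS for five or six days, then turn the plates 90 degrees to induce a primordium at the bend. First divisions follow roughly 12 to 18 hours later, so mount by about eight to ten hours. Use the facility's holder with the root in or on a low-percentage gel, the shoot lit and in air, and perfused medium at 22 °C.

Start with a 20x to 40x water objective, 488 and 561 nm excitation, 1 µm steps and a stack every five minutes. Spindles are brief, so shorten that to two or three minutes if you need every one. Use the lowest power that shows preprophase bands, your hardest target, and leave generous margins for drift. Run two hours first, then overnight, then the full day, allowing hundreds of gigabytes. Compare development with unimaged seedlings and division patterns with your fixed sections.

If light sheet mounting holds you up, a confocal or spinning disc works well for young primordia, with the root under an agar slab in a chambered coverslip.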